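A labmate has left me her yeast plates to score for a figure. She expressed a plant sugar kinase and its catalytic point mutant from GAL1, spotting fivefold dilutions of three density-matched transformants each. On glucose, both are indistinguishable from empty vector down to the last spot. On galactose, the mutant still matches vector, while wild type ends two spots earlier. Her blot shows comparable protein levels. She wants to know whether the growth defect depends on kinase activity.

I'll start by checking whether galactose is a fair place to compare these alleles. It can fail with very potent enzymes, when the little protein made under repression already inhibits growth and full induction makes even a weakened mutant harmful. In that case I would look for the difference on glucose.

Neither sign is present here. Wild type grows normally on glucose, and the induced mutant grows as well as vector. I can use the standard galactose comparison and take the even glucose rows as consistent with her matched densities.

For each transformant, I'll record the last dilution with growth and compare it with vector on the same plate. Two fivefold steps give 5^2, so wild type shows roughly a 25-fold defect, while the mutant shows none that this assay detects. Her blot rules out missing protein as the reason the mutant grows.

I'll put both plates in the figure and write that the results support a growth defect that depends on kinase activity. No further constructs are needed.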